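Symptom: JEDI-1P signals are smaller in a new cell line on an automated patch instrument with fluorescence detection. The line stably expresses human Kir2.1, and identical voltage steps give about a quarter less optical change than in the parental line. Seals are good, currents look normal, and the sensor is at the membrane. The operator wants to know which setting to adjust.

Suspect Kir2.1 itself. It reduces ASAP-type responses and pushes their midpoints positive without needing to conduct, so series-resistance compensation will not restore the signal. To confirm this, step from −120 to +80 mV with the sensor alone, with Kir2.1 and with nonconducting Kir2.1-V302M. Similar losses with both channels point to an altered sensor. Switch to Kir2.2, verifying resting potential and optical response, or try the resistant sensor rEstus2s-A79W. If neither construct can change, calibrate at matching Kir2.1 expression, because the loss grows with channel level.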